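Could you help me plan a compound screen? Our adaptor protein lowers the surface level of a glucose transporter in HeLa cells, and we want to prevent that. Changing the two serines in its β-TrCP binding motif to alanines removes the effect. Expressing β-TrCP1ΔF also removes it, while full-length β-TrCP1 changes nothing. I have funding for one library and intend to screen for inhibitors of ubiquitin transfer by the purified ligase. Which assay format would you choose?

Your mutation and ΔF construct disable the same docking site, so either could exclude another partner, whatever full-length β-TrCP1 does. Before choosing a format, knock out both β-TrCP paralogs. Measure surface transporter with wild-type and mutant adaptor, dividing each by that line's no-adaptor value. Screen the ligase if wild-type activity falls to the mutant's level and receptor add-back restores it. Don't abandon it merely because activity survives siRNA, since leftover receptor may suffice. This caution rests on conflicting findings for one protein, HIV-1 Vpu, so let your own cells decide.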